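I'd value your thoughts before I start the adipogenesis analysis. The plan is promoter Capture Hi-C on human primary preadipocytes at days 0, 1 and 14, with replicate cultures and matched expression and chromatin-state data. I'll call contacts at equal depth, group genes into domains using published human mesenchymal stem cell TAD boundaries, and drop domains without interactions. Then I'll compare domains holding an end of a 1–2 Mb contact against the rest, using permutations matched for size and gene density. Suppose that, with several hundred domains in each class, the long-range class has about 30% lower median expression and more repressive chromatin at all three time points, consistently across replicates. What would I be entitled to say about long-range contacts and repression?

My first question would be whether the classification itself selects quiet domains. Large, gene-poor domains tend to be repressed and could be more likely to hold a 1–2 Mb contact, but your permutations match size and gene density, which also largely accounts for bait number. Equal depth keeps the time points comparable, and dropping domains without interactions avoids filling the comparison class with poorly assayed regions. Any remaining detection bias would have to favour repressed promoters strongly, and I see no reason to expect that from sequence-based capture.

The borrowed boundaries are a smaller concern. Mesenchymal stem cells are closely related to preadipocytes, and most TAD boundaries persist through differentiation. Occasional misassignment would mainly blur the classes, and is unlikely to create a 30% difference across several hundred domains with matching chromatin evidence.

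What does limit the wording is causal direction. Inactive compartments and Polycomb regions associate over long distances, so contacts could readily follow from repression. That would explain your association without making it spurious.

You would be entitled to say that domains engaged in 1–2 Mb promoter contacts have about 30% lower median expression and more repressive chromatin than other interacting domains, an association that survives matching for size and gene density and holds at days 0, 1 and 14. This is a domain-level tendency, and it doesn't establish that contacts cause repression or that each contacted gene is repressed. To link it to differentiation, ask whether domains gaining contacts also lose expression; a causal claim would need perturbation.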